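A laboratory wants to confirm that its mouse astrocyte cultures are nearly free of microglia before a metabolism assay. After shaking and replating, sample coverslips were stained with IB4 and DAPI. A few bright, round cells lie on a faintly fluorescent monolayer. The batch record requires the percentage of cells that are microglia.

Ramified microglia can be nearly indistinguishable from surrounding astrocytes with IB4, even when round ones stain strongly. Counting bright cells may therefore overstate purity, and lowering the threshold adds background.

Co-stain for Iba1 and choose random fields using DAPI. Divide nuclei within Iba1-positive bodies by all nuclei, then multiply by 100.

This concern comes from qualitative observations in rat cultures and may not hold for mouse cells. Score the lectin before revealing Iba1, and rely on IB4 alone for later batches only if both identify the same cells.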